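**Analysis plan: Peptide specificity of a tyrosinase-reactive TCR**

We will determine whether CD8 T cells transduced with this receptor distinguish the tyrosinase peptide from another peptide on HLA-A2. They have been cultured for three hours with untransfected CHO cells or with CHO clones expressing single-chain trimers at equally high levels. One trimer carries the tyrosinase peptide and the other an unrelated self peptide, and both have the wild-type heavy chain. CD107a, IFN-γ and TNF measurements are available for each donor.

We will use the unrelated-peptide trimer as an ordinary negative control. Residual recognition and reduced expression are concerns when a control retains the cognate peptide and relies on a borrowed hotspot mutation such as K66A. In that design, V152E is the better starting point. Our control replaces the peptide and leaves the heavy chain unchanged, so no mutant is needed.

For each readout, we will subtract the untransfected background and compare the two trimers within donors, reporting the mean paired difference and its confidence interval. A response confined to tyrosinase will indicate peptide-dependent recognition.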